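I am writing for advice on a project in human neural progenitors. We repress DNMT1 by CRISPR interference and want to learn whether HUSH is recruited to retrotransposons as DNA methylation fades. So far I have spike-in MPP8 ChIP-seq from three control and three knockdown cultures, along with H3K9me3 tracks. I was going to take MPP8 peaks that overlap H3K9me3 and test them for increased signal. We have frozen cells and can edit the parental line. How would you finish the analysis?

An MPP8 peak is built from every fragment crosslinked to MPP8, regardless of which complex put it there. Some of that protein is in HUSH, and some binds independently, notably with KRAB zinc finger–TRIM28 complexes at LTR elements. Both forms can occupy one target, so a taller peak is compatible with less HUSH. Replicates and spike-ins confirm the height without settling its source.

I would proceed in this order.

1. Most importantly, measure TASOR, the defining subunit, alongside MPP8 in both control and knockdown cells. Tag the endogenous gene, because TASOR antibodies are troublesome. Obtain TRIM28 profiles as well.
2. Sort control peaks into TASOR-plus-MPP8 and MPP8-only sets, and list newly appearing peaks separately. Drop your H3K9me3 filter, which can discard real HUSH sites and admit sites with no TASOR.
3. Subdivide by TRIM28 occupancy, repeat family and H3K9me3. Never pool LINE-1 with LTR elements, since opposite changes may cancel.
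4. Compute log2(knockdown/control) from normalized signal for each protein in each group. Claim recruitment only where TASOR increases. If TASOR decreases while MPP8 increases, report HUSH loss with more independent MPP8 binding.
5. Treat the MPP8-only set as an internal control. A similar gain at its TRIM28-bound members suggests a process outside HUSH.
6. Check subunit levels by immunoblot and their association by co-immunoprecipitation. If both hold steady, an occupancy change is more likely to reflect targeting. Blot for LINE-1 ORF1 protein as a functional readout, remembering that demethylation can raise it too.

This behavior is documented in mouse embryonic stem cells, and no correction factor carries over to your progenitors. Your paired profiles will show whether the two subunits part ways. Until you have them, describe your findings as changes in MPP8 binding, and say that HUSH occupancy at TRIM28-bound sites is unresolved.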